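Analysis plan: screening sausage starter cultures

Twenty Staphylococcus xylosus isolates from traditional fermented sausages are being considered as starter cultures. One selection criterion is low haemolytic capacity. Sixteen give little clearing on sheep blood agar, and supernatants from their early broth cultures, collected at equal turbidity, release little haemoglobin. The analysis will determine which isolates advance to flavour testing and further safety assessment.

The obvious choice would be to advance all sixteen because plate and broth agree. However, both can miss activity that emerges in denser cultures. This happens in Brachyspira hyodysenteriae, and although it may not apply to our isolates, a later harvest will check.

Pilot growth curves will set early and late sampling densities. At each, we will harvest independent cultures of the candidates, a strongly haemolytic reference and a known weak control. Supernatants will be incubated with washed sheep erythrocytes, alongside sterile broth and detergent controls. Percentage lysis will be calculated from absorbance as 100 × (sample − broth)/(detergent − broth), with dilution if readings saturate.

Comparisons with the reference will be made within each density, corrected for multiplicity and judged against control variation. An isolate will qualify as weak only if it remains clearly lower at both. One that catches up will be recorded as strong and density dependent, and dropped. Rising activity will prompt further sampling, while a missing late result will leave the decision open. Passing this screen does not itself establish safety.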